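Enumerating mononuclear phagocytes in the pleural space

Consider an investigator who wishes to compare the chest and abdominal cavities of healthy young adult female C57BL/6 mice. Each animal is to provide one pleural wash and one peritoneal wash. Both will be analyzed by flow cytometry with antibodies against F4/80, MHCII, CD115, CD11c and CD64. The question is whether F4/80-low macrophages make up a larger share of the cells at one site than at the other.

Such counts arise by drawing gates on surface markers and treating each gate as one cell type. In the resting peritoneum, this fails for F4/80-low MHCII+ cells that coexpress CD115 and CD11c. They comprise monocyte-derived macrophages and probable dendritic cells, which CD64 cannot distinguish, so a CD115-based total risks overstating macrophages.

Both washes should be surface stained, fixed, permeabilized and stained for RELMα, with a fluorescence-minus-one control marking the limit of background. After exclusion of dead cells, T cells, B cells, neutrophils and eosinophils, the F4/80-low MHCII+ population is divided by CD115 and CD11c, and its double-positive quadrant by RELMα. In the peritoneal sample, macrophages are the CD115+ CD11c− cells together with the RELMα+ double positives. The CD115− CD11c+ cells are dendritic cells, and the RELMα− double positives are listed apart as probable dendritic cells.

These assignments are established for the peritoneum and cannot be assumed for the pleura. The investigator should accordingly describe the pleural fractions by phenotype, compare the sites with and without the RELMα− double positives, and show that fraction separately for each cavity.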